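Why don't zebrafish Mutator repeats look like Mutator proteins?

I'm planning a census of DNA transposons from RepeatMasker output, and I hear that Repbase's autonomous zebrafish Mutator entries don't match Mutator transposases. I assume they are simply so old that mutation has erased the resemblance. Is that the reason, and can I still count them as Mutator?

The mismatch is real, but its cause isn't settled. Those entries have heavily fragmented reading frames and neither match nor align with transposases of Mutator-like elements (MULEs). Misidentification is the likely explanation, although decay beyond recognition remains possible. Either way, counting by label could have you claiming thousands of copies when none has been confirmed. Raising the score cutoff won't help, because RepeatMasker gives the surviving hits the same label.

Decide family by family. Translate each consensus in six frames and compare it with reliable transposases from a broad range of MULEs and other superfamilies, including hAT and P. Given your idea about age, pay attention to controls: run both decayed and intact known MULEs, withholding them and your candidates from the reference set. If they also fail, your non-matches can't show that a label is wrong.

Count a family as Mutator if its catalytic DDE domain favours MULEs or it is clearly linked to a validated family. Move clear matches to other superfamilies accordingly, and list the rest as unconfirmed. Should nothing survive, write "none confirmed", because zero would assert absence.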